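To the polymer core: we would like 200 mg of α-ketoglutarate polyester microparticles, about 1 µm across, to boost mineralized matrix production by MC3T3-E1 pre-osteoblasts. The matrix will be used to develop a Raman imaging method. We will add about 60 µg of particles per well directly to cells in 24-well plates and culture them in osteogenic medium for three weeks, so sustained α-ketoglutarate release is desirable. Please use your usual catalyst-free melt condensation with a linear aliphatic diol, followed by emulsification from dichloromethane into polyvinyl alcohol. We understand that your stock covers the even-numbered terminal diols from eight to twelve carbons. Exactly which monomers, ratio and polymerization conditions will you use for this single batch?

Your dose is a mass of particles, but the cells will respond to what that mass becomes, and hydrolysis releases one diol for every α-ketoglutarate. Assuming 0.5 mL per well, 60 µg corresponds to roughly 0.4 to 0.5 mM of each on complete breakdown. Gradual release and medium changes will lower that, although particles of 1 µm settle and can be internalized, so local exposure may remain appreciable. The diol therefore cannot be treated as an inert spacer.

A longer diol looks attractive for sustained release because it makes a more hydrophobic, more crystalline polyester. However, particles that last longer do not necessarily produce more mineral. The ten- and twelve-carbon diols partition more strongly into membranes, raising the risk of toxicity over three weeks, and their polymers may retain much of the payload beyond the period when it is useful. Octanediol gives the highest loading, about 57% by mass as released acid, and the most water-soluble coproduct. Its polyester is still water-insoluble, so I would expect gradual release.

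Acidification is unlikely to matter at this dose in bicarbonate-buffered medium. Residual polymer will contribute ester and CH Raman bands, but these should be distinguishable from the phosphate band near 960 cm⁻¹, and all three diols would contribute them. Routine evaporation and washing deal adequately with dichloromethane and excess polyvinyl alcohol. Equimolar feed favours chain growth, while moderate heating under nitrogen limits decomposition of the keto acid. A 10 mmol reaction leaves ample room for purification losses.

We will melt α-ketoglutaric acid (1.46 g) with 1,8-octanediol (1.46 g), 1:1 molar, without catalyst, stirring at 130 °C for 48 hours under a slow nitrogen stream. After precipitation, we will emulsify from dichloromethane into polyvinyl alcohol, wash and lyophilize to supply 200 mg of roughly 1 µm particles. I am confident in the chemistry and moderately confident that octanediol is the best of the three for mineralization.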